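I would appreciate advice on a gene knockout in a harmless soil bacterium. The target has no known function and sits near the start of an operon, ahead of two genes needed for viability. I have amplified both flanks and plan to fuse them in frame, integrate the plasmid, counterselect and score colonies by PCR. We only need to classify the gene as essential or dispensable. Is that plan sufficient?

A quick reading of an all-wild-type screen could label a dispensable gene essential. In-frame deletions can remove internal promoters or destabilize transcripts, leaving too little of the vital downstream products.

Look first at how relatives have been disrupted at this locus. If only a marked replacement works there, start with that. Without precedent, build two alleles from your flanks: the planned deletion and a resistance cassette transcribed in the operon's direction. Give the cassette its own promoter, omit any terminator, and preserve the following gene's ribosome-binding site and start codon.

Counterselect the marked version with its antibiotic present. Verify that the vector and all intact target copies are absent, and keep the cassette in place. Compare downstream transcripts with wild type, preferring the unmarked mutant if it is recoverable and expresses them normally.

Either verified mutant shows that the target is dispensable under your conditions. If neither appears, provide the downstream genes from another site and try again. Support for the cassette comes from a single locus, and rescue by its promoter remains unproven, so those transcript measurements matter.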